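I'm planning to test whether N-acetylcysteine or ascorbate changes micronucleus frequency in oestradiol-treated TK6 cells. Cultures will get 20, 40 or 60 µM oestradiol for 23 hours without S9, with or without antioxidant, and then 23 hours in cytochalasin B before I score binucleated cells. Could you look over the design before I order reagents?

You would probably conclude that there is no damage for antioxidants to prevent, and you would be wrong. Oestradiol is negative in TK6 cells after 4 or 23 hours of exposure, yet induces micronuclei at 40 µM and above after 48 hours.

Add a 48-hour treatment covering 40–60 µM, followed by 23 hours of recovery in cytochalasin B (4.5 µg/ml). Include vehicle and antioxidant-only controls, and keep relative population doubling above about 50% in parallel cultures without cytochalasin B. Judge the antioxidants on this longer schedule, where oestradiol gives them a response to alter.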